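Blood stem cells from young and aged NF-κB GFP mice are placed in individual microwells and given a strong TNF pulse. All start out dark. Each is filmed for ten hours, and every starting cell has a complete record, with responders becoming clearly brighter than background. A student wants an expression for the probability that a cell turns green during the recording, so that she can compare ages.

Each of N starting cells contributes one if it turns green and zero otherwise. With response probability p, the expected total R is Np, giving the estimate p = R/N.

In basal marrow snapshots, such a fraction can misrepresent signaling because weak activity may be invisible and activated stem cells may differentiate out of the gate. Here responses are bright and every starting cell is followed, so no responder drops out of either count. Use R/N without correction, calculate it for each mouse, and compare ages with mice as the replicates.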